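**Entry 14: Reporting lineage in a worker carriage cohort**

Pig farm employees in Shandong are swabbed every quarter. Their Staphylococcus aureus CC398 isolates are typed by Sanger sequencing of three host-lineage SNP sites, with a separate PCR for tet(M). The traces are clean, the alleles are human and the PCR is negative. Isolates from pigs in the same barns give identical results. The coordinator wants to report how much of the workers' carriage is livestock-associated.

**Likely error.** Reporting none could miss livestock carriage and wrongly suggest that workers infected the pigs. Both tests target the classic livestock lineage of Europe and North America. China has another animal-adapted clade, including pig MRSA, which carries the human alleles. Resequencing the amplicons will give the same answer.

**Remedy.**

1. Sequence whole genomes from the workers' and pigs' isolates.
2. Add international references and Chinese animal, worker and patient genomes. The regional animal genomes matter most, since they make the clade recognisable. Keep methicillin-susceptible isolates, which form most of it.
3. Mask recombination and build a core-genome tree. Use the three SNPs only to find the classic livestock branch.
4. Annotate every clade with host, SCCmec, resistance genes, scn, chp and sak.
5. Call isolates on that branch classic livestock. They usually carry tet(M).
6. Call isolates regional livestock if they have human alleles, group with animal isolates with good support and lack a complete immune evasion cluster. Supporting genes are tet(L), erm(B), aac(6')-aph(2'') and sometimes fexA. Any SCCmec may partly resemble type IX.
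7. Call isolates human-associated if they have human alleles and group with human isolates, generally retaining immune evasion genes. Leave the rest unresolved.
8. To choose markers for later rounds, compare farm and hospital collections from the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other.

**Before reporting.** Count both livestock groups, and check that hosts and gene content agree within each clade. Never decide from one gene, as aac(6')-aph(2'') is also common in hospital strains and farm-wide markers may largely reflect CC9. Livestock ancestry does not prove how a worker acquired an isolate. Few Chinese farm CC398 MRSA have been sampled, so use your own pig isolates to establish which lineage predominates locally.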